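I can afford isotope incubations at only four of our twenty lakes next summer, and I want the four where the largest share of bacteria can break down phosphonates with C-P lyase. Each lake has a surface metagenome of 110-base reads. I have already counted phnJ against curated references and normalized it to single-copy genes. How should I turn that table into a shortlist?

Add phnI and phnM before ranking. Short reads from other proteins can inflate phnJ, sometimes around tenfold despite curation, and send you to the wrong lakes. For each gene, divide hits by length and copies per carrier, then by the mean hits per length of your single-copy genes. Check that all three give similar prevalences, lineages and lake rankings. Recalculate using lineages that all three support, and choose lakes that stay high for every gene. Where they still conflict, keep all values visible and rank provisionally by the lower, taxonomically plausible ones.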